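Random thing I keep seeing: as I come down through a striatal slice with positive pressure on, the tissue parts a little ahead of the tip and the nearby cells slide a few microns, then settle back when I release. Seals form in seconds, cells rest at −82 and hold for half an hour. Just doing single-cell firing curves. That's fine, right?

Yes, that's fine. The stream from the tip pushes the neuropil aside and keeps the glass clean, and cells sliding a few microns and settling back is just what a good approach looks like. Seals in seconds, half-hour recordings and a resting potential of −82 mV, typical of healthy medium spiny neurons, give you no reason to change the pressure.

For the firing curves, start at a consistent time after break-in, say three to five minutes, since excitability drifts with dialysis. Steps of 500 ms to 1 s will catch the delayed first spike these cells show near rheobase.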